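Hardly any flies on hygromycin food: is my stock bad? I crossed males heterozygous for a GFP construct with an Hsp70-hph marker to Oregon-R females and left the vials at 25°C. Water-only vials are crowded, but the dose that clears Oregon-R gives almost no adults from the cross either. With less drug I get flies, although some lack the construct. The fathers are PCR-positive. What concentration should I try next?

Try inducing the marker before blaming the stock. Hsp70's background activity can support other drug markers yet leave hph carriers unprotected, so there may be no good concentration without heat.

Start three pairs per vial at 25°C. At 24 hours, immerse the vials three-quarters in a 37°C bath for 30 minutes, then put them back. Repeat on days 3, 5 and 7, remove the parents, and count adults through day 21.

Redo your dose series this way, including water alone, for both the cross and Oregon-R. Run an unheated copy alongside, with four vials per condition. Divide adults on drug by adults on water under the same heat treatment. The right dose is the lowest that eliminates Oregon-R while the cross retains about 50%, all carriers by PCR. Much less suggests that induction is still inadequate or the dose is too high.

Evidence for this with hygromycin is limited to one cassette at one site, and insertion site matters, so the unheated copy is your check that induction was the problem.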